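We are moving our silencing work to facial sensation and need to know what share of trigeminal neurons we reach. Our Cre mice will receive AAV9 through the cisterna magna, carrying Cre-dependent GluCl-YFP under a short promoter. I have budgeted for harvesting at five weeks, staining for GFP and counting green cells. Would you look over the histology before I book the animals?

Counting green cells could make successful delivery look poor, since weakly expressed GluCl may stay near background despite antibody staining. Make amplified in situ hybridisation for YFP mRNA your main measurement. Run a negative-control probe on matching sections, image everything identically, and report the share of neurons exceeding that control's mean by more than two standard deviations. Book Cre-negative mice for the same injection, because uninjected animals cannot show leak. This caution comes from qualitative experience in spinal ganglia, so test your antibody alongside hybridisation before trusting it in trigeminal tissue.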